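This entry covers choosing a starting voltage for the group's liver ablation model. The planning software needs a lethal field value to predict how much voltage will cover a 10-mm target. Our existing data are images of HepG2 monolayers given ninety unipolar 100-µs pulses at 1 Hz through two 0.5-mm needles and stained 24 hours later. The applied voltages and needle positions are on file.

The usual approach is to read a simulated field at each lesion edge and enter it in the planner, but both the field and the edge may be wrong here. Pulses this long can cover a thin cathode with insulating bubbles, shifting the field at either needle by an unknown amount. By 24 hours, detachment and repopulation may have shrunk the lesion. Any threshold error carries proportionally into the planned voltage in a linear model, so collect new data.

1. Pair a 1.2-mm cathode with a 0.5-mm anode, 2.2 mm apart between centers. Widening the cathode lowers its surface field and discourages bubbling. Confirm that your strongest train produces no visible gas.
2. Simulate the real electrodes, well, and liquid depth at 1 V. Read the field 5 µm above the bottom, where the cells lie.
3. Pulse in medium with 25 mM HEPES to limit pH shifts. Aim for a border 0.3–1 mm from the electrode, and check heating with a thermochromic sheet under the tips.
4. Stain with propidium at 2–4 hours. Staining within minutes counts cells that would reseal, while late shrinkage of the radius by a fifth adds about 25% to the threshold. For a new line, stain separate wells up to 24 hours and use the time of the largest lesion after resealing.
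5. Measure r from the anode center to the border, perpendicular to the line between the needles. Cells may peel near the cathode.
6. Calculate V × e(r), the applied voltage times the simulated field per volt. A second voltage should move the border but preserve this threshold.
7. Enter it in the planner for this pulse duration, number, and rate only. The resulting voltage remains provisional until validated in tissue.

Other laboratories report mixed results, and the cutoff and dimensions rest on limited qualitative evidence, so perform the checks in steps 1, 4, and 6 yourself.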